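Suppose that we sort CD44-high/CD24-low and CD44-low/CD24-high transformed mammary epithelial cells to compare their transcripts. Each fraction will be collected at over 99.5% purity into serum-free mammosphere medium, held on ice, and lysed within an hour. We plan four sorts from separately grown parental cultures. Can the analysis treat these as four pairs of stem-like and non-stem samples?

Cross-contamination is the obvious concern, but at this purity it will barely blur the main differences.

Pairing also assumes that each sample still matches its label, and a medium known for enriching a state need not maintain it. Grown attached in mammosphere medium, stem-like cells can produce epithelial CD44-low/CD24-high cells within two weeks, while the non-stem fraction dies. Complete medium with 10% serum can hold both for about a month. The cause is unknown and laboratories differ, so anyone expanding these fractions should check their markers and survival.

That change, however, takes days of growth. These cells spend under an hour in a cold tube, so the populations lysed are those sorted. Collect them as planned, and analyse four pairs, with sort as the blocking factor.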